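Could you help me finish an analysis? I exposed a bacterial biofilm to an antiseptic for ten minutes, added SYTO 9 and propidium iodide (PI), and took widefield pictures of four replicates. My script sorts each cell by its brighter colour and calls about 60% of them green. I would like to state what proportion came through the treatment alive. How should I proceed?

Announcing 60% survival could credit damaged cells as living. PI fails to dislodge SYTO 9 from the cell boundary, so cells seemingly drained of nucleic acids become green outlines that look solid in widefield pictures.

Treat 60% as your survival ceiling and 40% as your damage floor, unless much PI staining lies outside cells. Next, image the green cells with enough resolution to see their centres, and multiply 60% by the share with green, PI-free interiors to estimate the intact fraction. Findings elsewhere are inconsistent, so let those images establish whether your antiseptic produces outlines.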